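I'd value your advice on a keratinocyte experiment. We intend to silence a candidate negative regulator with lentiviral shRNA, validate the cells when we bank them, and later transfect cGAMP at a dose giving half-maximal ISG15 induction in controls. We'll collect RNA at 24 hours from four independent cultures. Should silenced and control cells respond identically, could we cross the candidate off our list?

A saturated response is the first thing most reviewers would suspect, but your half-maximal dose leaves room for an increase. I would look instead at the assumption that something switched off beforehand stays off under challenge. Where the challenge switches it back on, the experimental group comes to resemble its control, however good the original validation was. For you, that would push the ISG15 difference toward zero, and a working regulator could be struck off.

There is a precedent, though a narrow one. Within 24 hours, poly(dA:dT) can restore some or all of a hairpin-silenced mRNA in breast cancer cells, with no rise in cells carrying the control hairpin. The mechanism is unexplained, so I can't say whether cGAMP does this in keratinocytes.

Before crossing anything off, run the candidate's primers on the very RNA you use for ISG15. Include mock and cGAMP samples from both lines, and work out percentage knockdown for each treatment separately. If it fades with cGAMP, keep the candidate on the list and test it by CRISPR knockout.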